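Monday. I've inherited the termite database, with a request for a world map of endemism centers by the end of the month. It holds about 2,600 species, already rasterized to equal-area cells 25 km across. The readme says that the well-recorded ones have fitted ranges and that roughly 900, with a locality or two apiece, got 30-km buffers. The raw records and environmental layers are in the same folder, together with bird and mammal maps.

I could just add up 1/A, but what does A mean for those 900? A single record gives 2,827 km², a number we made ourselves. If that termite really occupies 100,000 km², I'd be overweighting it 35-fold at the one place someone dug. Every thoroughly worked forest plot could light up.

Dropping them would throw out the real endemics too. A floor of two buffers still leaves an 18-fold excess. I need something on the scale of the ranges they could actually have.

So I'll keep them all and use **1/(A + c), with c = 60,000 km² to begin**, around twenty buffers. The one-record termite then gets 2.5 times the weight of a 100,000-km² species and 17 times that of a million-km² species. Rarity still matters. I'll sum by cell and call the upper tenth of land centers.

I shouldn't trust that constant blindly, as it's an eyeballed figure with no validation against true ranges. Some termites disperse poorly, and ranges far below c will all look alike. I'll run 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km². Just halving and doubling something small could give me three matching, equally speckled maps.

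Before looking, I'll list the small centers that have solid survey support. I want the lowest c that keeps them while most lone dots at collecting sites dissolve. If the map starts resembling raw richness, I've overshot. Centers that come and go get their own table.

Then there's the effort bias that remains. I'll smooth record density and compare it with my map. Next I'll train a random forest for log rarity on density, climate, elevation, realm and bird and mammal rarity, tuning with spatial folds, and predict with density at its maximum throughout. Centers that disappear get a warning, and new ones go down as places to survey.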